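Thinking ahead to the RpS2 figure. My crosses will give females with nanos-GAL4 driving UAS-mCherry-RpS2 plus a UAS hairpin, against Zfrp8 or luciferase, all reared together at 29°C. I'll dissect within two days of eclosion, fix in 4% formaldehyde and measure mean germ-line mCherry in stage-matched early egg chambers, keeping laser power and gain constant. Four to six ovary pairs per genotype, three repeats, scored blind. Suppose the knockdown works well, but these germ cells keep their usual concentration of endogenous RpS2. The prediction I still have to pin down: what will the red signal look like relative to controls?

I expect the red signal to be about the same as in the luciferase controls. Mean intensity at fixed settings follows concentration, and ribosomal proteins accumulate mainly as far as they are assembled into ribosomes, with the surplus degraded. If these cells maintain their usual RpS2 concentration, the simplest expectation is that they maintain the tagged pool too.

Could the knockdown dim the reporter by weakening GAL4-driven expression generally? Both genotypes carry the same driver and two UAS constructs at the same temperature, so competition for GAL4 is matched. Zfrp8 loss would itself have to cut the system's output substantially. I can't exclude that outright, but nothing here points to it: the effective hairpin depends on that same driver, and normal RpS2 in stage-matched chambers argues against a broad collapse of expression. Matching stages in young females also keeps differences in ovary development from masquerading as dimming.

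For the figure, I'll predict a knockdown-to-control ratio near one, with overlapping distributions across the three repeats.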